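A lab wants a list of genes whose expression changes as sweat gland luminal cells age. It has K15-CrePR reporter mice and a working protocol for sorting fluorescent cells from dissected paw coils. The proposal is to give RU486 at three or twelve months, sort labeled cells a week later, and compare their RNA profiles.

1. Would the gene list describe luminal aging?

It would not do so reliably. Adult induction, even for two days, also labels myoepithelial cells, mixing two lineages in each sample.

2. What schedule should replace it?

Give both groups RU486 daily on postnatal days 5–9, when K15 appears luminal-selective, and then wait until each sorting age.

3. What needs checking before sequencing?

Results vary across labs, so compare pup and adult induction using one reporter. After pup induction, myoepithelial cells should make up almost none of the labeled coil cells in stained sections at day 22. Recheck at harvest alongside vehicle controls.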